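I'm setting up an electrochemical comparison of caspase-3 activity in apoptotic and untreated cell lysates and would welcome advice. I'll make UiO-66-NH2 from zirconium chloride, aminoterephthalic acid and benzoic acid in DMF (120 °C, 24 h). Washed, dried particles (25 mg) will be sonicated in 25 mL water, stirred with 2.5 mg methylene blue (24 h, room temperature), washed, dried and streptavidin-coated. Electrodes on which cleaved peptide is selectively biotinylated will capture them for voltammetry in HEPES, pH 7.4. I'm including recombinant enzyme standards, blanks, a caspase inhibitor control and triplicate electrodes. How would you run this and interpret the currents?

The current depends on methylene blue entering the carrier, staying there and reaching an electrode bearing cleaved peptide. The first possible loss is damage to the framework during loading. Its zirconium–carboxylate bonds tolerate water at room temperature, and methylene blue offers no strong competing ligand, so appreciable collapse is unlikely. Phosphate or strong alkali would be more threatening, but a short measurement in HEPES at pH 7.4 involves neither.

Dye can also escape during washing, coating and storage because it is held noncovalently. The loading cannot exceed 0.1 mg per mg of carrier, and some will be discarded in the washes. However, losses common to one batch reduce sensitivity equally for standards and samples. The lysate is rinsed away before the particles arrive, so it has little opportunity to strip dye selectively from one group.

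At the cleavage step, other proteases can contribute. In particular, caspase-7 cuts the usual DEVD substrate and is blocked by the usual inhibitors. Its share may be appreciable, but it is also activated in apoptosis, so it qualifies the name of the activity without undermining the comparison.

The plan can proceed as designed. One reporter batch should be coated and handled in HEPES, then washed shortly before use. Lysates should be matched for total protein, include any detached apoptotic cells, and be incubated for the same time and in the same buffer as the standards, with minimal thiol reductant if the peptide is anchored to gold. Thorough rinsing should precede biotinylation and follow particle capture. The methylene blue peak, roughly −0.2 to −0.3 V against Ag/AgCl, is then blank-corrected and read against the standards, diluting samples that approach the plateau. Apoptotic lysates should give larger currents, untreated lysates small ones, and inhibitor-treated lysates values near the blank. The inhibitor-sensitive difference is best reported as caspase-3-like activity per milligram of protein.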